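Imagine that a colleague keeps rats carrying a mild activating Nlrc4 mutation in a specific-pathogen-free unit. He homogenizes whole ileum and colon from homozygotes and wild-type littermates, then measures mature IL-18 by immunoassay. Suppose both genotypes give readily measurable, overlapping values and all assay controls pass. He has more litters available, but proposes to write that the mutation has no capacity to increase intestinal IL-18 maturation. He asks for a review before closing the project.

A whole-intestine reading reflects both an animal's genotype and the conditions in its gut. In wild-type mice, baseline intestinal IL-18 depends on the microbiota. Homozygous NLRC4 V341A mice can show no clear mature excess when colonized, yet show one when germ-free, where wild-type IL-18 nearly disappears. Microbially induced IL-18 may conceal their contribution, or colonization may regulate both genotypes to the same level. In rats this is a risk to check, and littermate controls cannot exclude it because they share the background.

He should proceed in this order.

1. Assay IL-18 in serum, whole ileum and colon from the available littermates, using reagents validated for rats.
2. Blot whole tissue and isolated colonic epithelium for precursor and mature forms. Epithelium may show only precursor. A difference limited to serum or precursor makes the line a candidate for germ-free work.
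3. Decide whether the unresolved intestinal question justifies months of work, and find a gnotobiotic facility that handles rats. A mutation that requires microbial priming or ligands could lose its phenotype there.
4. If it is justified, transfer heterozygous embryos into germ-free foster mothers and intercross the offspring in positive-pressure isolators.
5. Collect age- and sex-matched homozygous and wild-type littermates under both germ-free and specific-pathogen-free housing.
6. Quantify mature IL-18 in whole ileum and colon by immunoassay and divide by tissue weight. Confirm cleavage by blot, with one rat per lane. The two wild-type groups will show whether the rat baseline depends on microbes.
7. Report the genotype difference separately for each housing. A germ-free excess would show that the mutation can act without microbes, but would not establish an excess in colonized rats.

For now, he should replace his sentence with "no detectable effect on mature intestinal IL-18 under specific-pathogen-free housing" and collect serum and epithelium from the next litters.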